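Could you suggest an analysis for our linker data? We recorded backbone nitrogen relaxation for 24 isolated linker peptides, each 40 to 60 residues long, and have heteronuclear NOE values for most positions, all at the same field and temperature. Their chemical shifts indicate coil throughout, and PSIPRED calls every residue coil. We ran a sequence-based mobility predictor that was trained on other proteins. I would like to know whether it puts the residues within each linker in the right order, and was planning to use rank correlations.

Go ahead with a rank correlation for each linker. Lower heteronuclear NOE values generally indicate more fast backbone motion, so reverse their sign first. Drop overlapped or unreliable peaks, rank the remaining measurements and their predictions with ties averaged, and take the Pearson correlation of those ranks. Report all 24 coefficients and their median, and use a Wilcoxon signed-rank test to see whether they sit above zero. Keep the linker as your unit of analysis, since neighboring residues are not independent.

Such correlations can flatter a predictor in folded proteins, where recognizing loops among helices and strands is enough to score well. There, the deciding test is whether it beats a ranking of predicted coil above strand above helix. Your linkers are coil throughout by both chemical shifts and prediction, so that shortcut is unavailable. The rule would give every residue the same value and offer nothing to compare against.

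Plot the profiles too, so that you can see whether agreement extends beyond the mobile chain ends. Describe a positive result as agreement with the ordering of fast backbone mobility in these linkers.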